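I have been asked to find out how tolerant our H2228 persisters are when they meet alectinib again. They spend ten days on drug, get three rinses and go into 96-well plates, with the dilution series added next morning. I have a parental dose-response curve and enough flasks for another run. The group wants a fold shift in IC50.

The natural first move is to divide every well by the DMSO mean and fit a curve. But that assumes my DMSO cells have working ALK, and a night in fresh medium may leave it suppressed. If that cost the controls a quarter of their signal, a true viability of 60% would read as 0.60/0.75, or 80%. Growth-rate correction would inherit the same control.

I have little evidence on the real bias or recovery time, so I will rinse as usual and blot on days 0, 1, 3, 7 and 15, plus dosing and readout. Using phospho-ALK/total ALK ratios, recovery is (washed − on-drug)/(untreated parental − on-drug). ERK will not tell me, since EGFR/HER3 can reactivate it.

Could I just rest everything for a fortnight? Tolerance might disappear too. I will therefore rechallenge parental cells, continuously treated persisters, freshly rinsed persisters and persisters whose ALK has just recovered, reporting change from starting counts alongside each curve. Until then, any fold shift gets labelled "one day after washout, with ALK possibly still suppressed".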